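Unresolved groups masquerade as individuals. When a circular DNA clone carries two identical vector backbones, short sequencing reads cannot distinguish them. The assembly shows one backbone, and two unrelated inserts may be taken for a single stretch of genome.

Light scattering likewise reports a cluster of gene delivery particles as one big particle. Here the joining is physical, probably through surface sugars, and is favoured when purification strips away serum proteins.

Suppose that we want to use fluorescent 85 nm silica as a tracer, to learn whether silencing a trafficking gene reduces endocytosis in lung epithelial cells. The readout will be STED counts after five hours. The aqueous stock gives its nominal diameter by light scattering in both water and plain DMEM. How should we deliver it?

Counting tracers requires that they stay distinguishable, since any that coalesce drop out of the total.

- The units are backbones, delivery particles and silica beads.
- The apparent individuals are one sequence, one scatterer and one spot.
- The false conclusions are linkage, excessive size and weak endocytosis.

Unlike the delivery particles, silica may give no warning in a cuvette. In plain DMEM it can pass scattering and centrifugation checks, then form micrometre-scale clumps on cells that saturate STED detectors and resist splitting. Deliver it freshly diluted to about 50 µg/mL in medium containing 10% serum. Before collecting counts, confirm dispersion in images of both silenced and control cells.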